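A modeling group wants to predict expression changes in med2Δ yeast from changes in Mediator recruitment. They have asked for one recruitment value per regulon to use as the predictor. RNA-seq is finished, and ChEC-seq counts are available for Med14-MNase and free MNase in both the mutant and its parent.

Approximate depth-scaled upstream cutting as U = b × a × (1 + s), where b is library background, a is accessibility relative to the gene's end, and s is binding-driven enrichment. Free MNase has its own b, which the mutation can alter through expression or cleavage, so dividing by it creates false recruitment changes.

The accessible, unbound transcription end site in the fusion library gives T ≈ b. Hence E = log2(U/T) cancels b, provided ends are not selectively altered. Using 500 bp windows, supply each regulon's median E(mutant) − E(parent). Score free MNase separately to check that a holds steady.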